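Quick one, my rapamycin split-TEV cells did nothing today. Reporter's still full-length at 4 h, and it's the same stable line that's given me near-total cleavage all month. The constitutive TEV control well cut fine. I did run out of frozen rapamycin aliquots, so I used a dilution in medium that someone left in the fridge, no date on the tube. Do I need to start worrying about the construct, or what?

No, I'd blame the rapamycin. It's unstable in aqueous medium and sticks to plastic, so an undated dilution could have very little activity left. It's also the one thing you changed, and your constitutive control shows that the reporter can still be cut.

Get fresh powder or borrow a trusted frozen DMSO stock. For powder, make 1 mM in anhydrous DMSO (about 0.91 mg/ml) and freeze single-use aliquots at −20 or −80 °C, protected from light. Dilute into warm medium just before dosing, at your usual concentration (100 nM is typical). A 100 µM intermediate in DMSO makes that an easy 1:1,000 addition.

Next run, compare fresh rapamycin, DMSO alone and your constitutive control at 4 h. If today's cells are still growing, you can simply redose a spare well. Cleavage with fresh drug settles it, and the fridge tube can go in the waste.

If fresh drug fails too, blot the same lysates for phospho-S6K (Thr389), which should drop sharply with active rapamycin. If it does, the drug is fine and the line may have silenced one TEV half, which your constitutive control wouldn't reveal. That's unlikely to happen so abruptly, but thawing an earlier passage would be the fix, well before touching the construct.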